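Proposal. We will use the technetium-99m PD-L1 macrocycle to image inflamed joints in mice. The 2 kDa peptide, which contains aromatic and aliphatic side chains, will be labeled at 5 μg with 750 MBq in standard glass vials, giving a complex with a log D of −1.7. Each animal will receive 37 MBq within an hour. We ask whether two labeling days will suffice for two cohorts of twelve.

Review. The timetable depends on getting most of a minute sample back from a comparatively large surface. Solids regarded as neutral offer countless low-affinity sites, which together can compete with an intended target. In purifying DNA-binding proteins, for example, even control beads with the recognition sequence mutated capture some of the wanted protein.

The unintended binder here is the vial, and the peptide's hydrophobic side chains give it a hold regardless of log D. Each cohort needs about 500 MBq before decay. A batch could pass chromatography and still run out after three or four animals, leaving the others to be imaged at a different stage of inflammation.

At this mass, untreated glass can retain more than 80% of the activity, twice or more what generic binding capacities suggest. The evidence is slim, but the applicants should budget on it until they have their own figure. I recommend silanized vials, testing 5, 15 and 30 μg with the intended volume and heating, plus an untreated comparison. Fifteen micrograms would give 100 GBq/μmol, within the intermediate range that favors tumor uptake, though joints need their own biodistribution check. Approve the two-day schedule only if decay-corrected recovery of pure tracer reproducibly exceeds about 70%.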